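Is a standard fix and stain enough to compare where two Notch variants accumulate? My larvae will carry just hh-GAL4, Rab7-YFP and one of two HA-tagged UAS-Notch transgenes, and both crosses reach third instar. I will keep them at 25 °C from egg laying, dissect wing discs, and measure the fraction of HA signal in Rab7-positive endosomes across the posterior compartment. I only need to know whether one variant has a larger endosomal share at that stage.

Yes, that design answers your question.

Induction time becomes important when GAL4 is held off by Gal80ts and then released by warming. In wing discs with hh-GAL4 and tub-Gal80ts, two hours at 29 °C gives tagged Notch in isolated cells, where it forms perinuclear puncta in the endoplasmic reticulum. Someone who wants to time the movement of new protein would miss that starting point by inducing overnight.

Your larvae have no Gal80ts. The driver has been active in the posterior compartment throughout disc development, so there is no release from repression and no early window to catch. You are also asking about the accumulated distribution, which continuous expression provides.

Dissect larvae of matching stage, fix and stain both genotypes together, and collect stacks with the same unsaturated settings. For each disc, divide the background-corrected HA intensity inside the Rab7-YFP mask by the total background-corrected HA intensity in the same posterior region. Treat each larva as one replicate, and compare that fraction between the two variants.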